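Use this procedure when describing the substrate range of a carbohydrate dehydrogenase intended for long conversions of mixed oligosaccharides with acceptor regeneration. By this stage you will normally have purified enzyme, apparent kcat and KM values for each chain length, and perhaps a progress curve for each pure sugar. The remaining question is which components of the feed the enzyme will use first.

1. Incubate the sugars together, equimolar, under the intended conversion conditions. Matching individual constants or curves can conceal a preference for longer chains.
2. Measure every sugar and its acid chromatographically at several partial conversions, because completion erases the differences.
3. Verify that each sugar and its acid sum to a constant, since hydrolysis can imitate preference.
4. Report ln(1 − fA)/ln(1 − fB), where f is fractional conversion, beside the kcat/KM ratio, with both uncertainties. Evidence for such mismatches is sparse, so let your own mixture determine their direction and size.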